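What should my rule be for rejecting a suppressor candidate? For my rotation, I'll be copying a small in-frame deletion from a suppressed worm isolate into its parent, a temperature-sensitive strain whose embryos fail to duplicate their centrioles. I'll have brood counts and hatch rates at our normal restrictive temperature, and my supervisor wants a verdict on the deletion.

People usually reject whatever fails at that temperature, but a real suppressor can barely work there once recreated. Also test half a degree cooler, with the parent alongside at both temperatures, and keep the deletion if it clearly improves survival.

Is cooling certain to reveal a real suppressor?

No. It is known to work for one allele, and the best offset isn't established. If both tests fail, restore the deleted bases in the original isolate and compare with the unrepaired isolate at your normal restrictive temperature. Keep the deletion if rescue vanishes or clearly drops. Otherwise, reject it.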